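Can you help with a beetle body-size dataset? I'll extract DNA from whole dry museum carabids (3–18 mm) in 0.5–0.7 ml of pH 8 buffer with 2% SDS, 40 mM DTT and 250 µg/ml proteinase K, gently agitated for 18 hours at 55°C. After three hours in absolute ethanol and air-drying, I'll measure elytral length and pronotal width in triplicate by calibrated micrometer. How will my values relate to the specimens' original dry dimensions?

The dimensions you want are set by sclerotised cuticle, a chitin framework embedded in heavily cross-linked protein. Proteinase K, SDS and DTT will digest the soft tissue inside, but they don't break down chitin or the quinone-derived cross-links. To shorten even a 2 mm elytron by 1%, the treatment would need to remove or shrink about 20 µm of hard cuticle, which is implausible overnight at pH 8 and 55°C. Loss of surface wax, a slight colour change or a loosened antenna on a fragile specimen is possible, but would not move your landmarks.

Wetting and drying could matter more through posture. The joints soften, so the pronotum may tilt, the elytra may part and the abdomen may shrink. That could alter total body length, but you are measuring individual rigid plates, which were already dry and should return to the same size. Soft, newly emerged adults are the exception, because their thin elytra can curl in ethanol or on drying.

Your values should therefore match the original dry dimensions to within ordinary measurement error, roughly 1–2%, with no correction factor needed. Let the beetles dry fully, hold each plate level, measure along one elytron between fixed landmarks, and flag any teneral or visibly warped specimens. Measuring a few across the size range before extraction would document the agreement cheaply, but I would be comfortable using the post-extraction values in your dataset.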